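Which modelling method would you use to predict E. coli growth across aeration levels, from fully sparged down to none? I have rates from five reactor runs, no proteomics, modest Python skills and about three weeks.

I'd use parsimonious flux balance analysis in COBRApy, with glucose and oxygen uptake as constraints and ATP maintenance fitted to your runs. It needs no proteomics, covers the shift from respiration to fermentation, and has few enough adjustable parameters for five runs. Learn on the E. coli core model, then move to iML1515 if your strain is K-12.

Spend the first week converting your rates to mmol/gDW/h, checking carbon balances and reproducing the fully aerobic and anaerobic runs. Uptake is negative, so set the lower bounds on the exchanges. Use each run's own glucose uptake, because it rises as oxygen falls, typically from about 8 to 10 in air to 15 to 20 without it in batch culture.

In the second week, fit maintenance separately at the two extremes, because aerobic values can absorb overestimated respiratory ATP and overcharge fermentation. In air, fit the growth-associated term, leaving the non-growth term at its default unless you have chemostat data at several rates. Without oxygen, for K-12 in glucose minimal medium, start the growth-associated term near zero and adjust the non-growth term from about 20 mmol/gDW/h to match your run. Those values may not hold for your culture, especially at low glucose uptake, so vary both and check against product rates left out of the fit. Lowering respiratory efficiency may only partly reconcile the two sets, so try both for intermediate aeration and treat any interpolation as an assumption.

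Use the third week to predict each intermediate run with that run left out of the fit, then sweep oxygen uptake from zero to about 20, interpolating glucose uptake between runs. Compare acetate, ethanol and formate as well as growth, with flux variability analysis to show how firmly they're predicted.

The main catch is that the model needs an oxygen uptake rate, which sparge rate or dissolved oxygen alone won't give you. Use off-gas data if you have them. Otherwise, measure kLa at each setting, multiply by the difference between saturated and actual dissolved oxygen, and divide by biomass concentration.

If you only need growth within the range you've tested in this reactor, a simple curve against oxygen transfer rate may do just as well, and it's a useful baseline anyway. Choose dynamic FBA if you need batch time courses, where oxygen per cell falls as biomass rises. Enzyme-constrained models capture aerobic acetate overflow better, but with three weeks I'd just constrain acetate to its measured rate in the fully aerated run.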